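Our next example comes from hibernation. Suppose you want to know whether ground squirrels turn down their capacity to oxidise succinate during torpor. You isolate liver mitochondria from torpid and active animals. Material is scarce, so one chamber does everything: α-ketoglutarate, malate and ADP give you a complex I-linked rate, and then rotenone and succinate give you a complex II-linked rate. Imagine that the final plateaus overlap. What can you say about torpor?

The customary answer is that capacity is unchanged, since rotenone has cancelled whatever came before. But those first substrates are still in the chamber, and rotenone does nothing to stop aspartate aminotransferase. That enzyme reversibly converts glutamate and oxaloacetate into α-ketoglutarate and aspartate. Supply α-ketoglutarate and you favour oxaloacetate, a powerful inhibitor of complex II.

This is probably why, in mouse brain mitochondria, such a start can cost you two fifths or more of the succinate rate. Two groups can then match simply because both are inhibited.

So begin with 10 mM glutamate and 2 mM malate, leaving out α-ketoglutarate. Add 2 mM ADP and 10 mM pyruvate, then about 1.5 µM rotenone, then 10 mM succinate, checking the doses by titration. Compare those plateaus.

Does squirrel liver behave like mouse brain? The evidence is too narrow to say, so run each preparation both ways. One minus the ratio of the α-ketoglutarate run's succinate rate to the glutamate run's gives your suppression. The groups may still match with glutamate, but only then can you argue for similar capacity.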